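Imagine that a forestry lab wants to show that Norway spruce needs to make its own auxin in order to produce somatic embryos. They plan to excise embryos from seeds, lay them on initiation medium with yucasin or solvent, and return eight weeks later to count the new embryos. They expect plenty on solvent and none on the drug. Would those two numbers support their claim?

Zeros arise in two ways: living tissue fails to make embryos, or the tissue dies. Their count cannot tell which. In Arabidopsis, immature zygotic embryos put straight onto yucasin all die, probably because exposure begins so early, yet after one drug-free day they survive well enough to assay. For spruce, both the danger and the remedy need checking. So have them run immediate yucasin, yucasin after a one-day preculture, and solvent alone, counting survivors at one week and at scoring. Accept a zero as reduced embryo formation only where the tissue is alive and growing.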